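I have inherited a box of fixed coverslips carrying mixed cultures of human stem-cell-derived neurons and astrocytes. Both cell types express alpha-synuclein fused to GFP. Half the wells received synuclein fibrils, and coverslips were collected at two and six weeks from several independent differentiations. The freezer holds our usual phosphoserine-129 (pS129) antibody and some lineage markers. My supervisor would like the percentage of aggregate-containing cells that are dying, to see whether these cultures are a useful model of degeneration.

A quick tally of GFP and pS129 double positives could make these cultures look much healthier than they are. In seeded synuclein-GFP mice, the small minority of inclusions without pS129 often belongs to cells with pyknotic nuclei. If that happens here, I would be throwing away the very cells I was asked to find. The evidence is qualitative and comes from an overexpressing mouse line, so I need a count that shows whether it applies to human cells.

That means letting GFP decide what an inclusion is. I'll collect stacks with DAPI at 405 nm, GFP at 488 nm, NeuN or GFAP on sister coverslips at 561 nm, and pS129 at 640 nm. Without microglia, I can skip Iba1.

First I'll adjust intensity and size limits until smooth cell-body fluorescence and synaptic dots in unseeded wells are rejected. Then I'll turn off the far-red display, pick fields, and outline intense GFP masses, whether compact or flame-shaped. Loss of nuclear GFP is a helpful clue, but roundness is unnecessary.

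Once that list is frozen, I'll trace each somatic mass to its nucleus through the stack. Pyknosis, pS129 and lineage each get a separate pass, and cells with no marker stay in.

My answer for each differentiation and age will be pyknotic inclusion-bearing cells divided by all inclusion-bearing cells. Splitting it by pS129 will show what the double-positive rule would have missed.

I also need it by lineage. In mice, astrocytes can carry inclusions for months, whereas affected neurons tend to go within a week or so. My six-week coverslips could be full of surviving astrocytes after most affected neurons have disappeared.

Before trusting any pS129-negative objects, I'll use spare coverslips for anti-GFP in a second color to rule out autofluorescence, ubiquitin to support aggregation, and cleaved caspase-3 to support death.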